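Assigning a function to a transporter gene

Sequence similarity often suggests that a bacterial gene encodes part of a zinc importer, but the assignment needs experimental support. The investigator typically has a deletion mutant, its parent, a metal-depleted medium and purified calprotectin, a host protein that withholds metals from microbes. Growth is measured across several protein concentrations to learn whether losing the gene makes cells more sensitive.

Most people begin by keeping both zinc and manganese scarce. Calprotectin binds both, however, and a zinc importer cannot cure manganese starvation. The parent therefore falters too, and the difference may vanish.

Instead, supply about 25 µM manganese throughout the principal dose series and add no zinc. Manganese must exceed the protein's binding capacity, which in µM is the highest dose in µg/mL divided by 24. Look for a mutant disadvantage that added zinc removes. Because laboratories report mixed outcomes, verify the approach and manganese tolerance in a pilot.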